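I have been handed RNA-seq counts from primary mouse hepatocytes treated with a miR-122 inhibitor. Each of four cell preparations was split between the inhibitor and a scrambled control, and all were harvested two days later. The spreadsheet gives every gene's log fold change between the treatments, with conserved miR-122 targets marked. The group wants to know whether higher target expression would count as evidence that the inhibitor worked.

Each fold change compares a gene with itself in matched control cells. That settles how I can read an increase.

I would distrust high targets if I had only one profile and were comparing them with different genes. In that setting, miRNAs with raised targets are not detectably scarcer than those with unshifted targets, and the raised sets tend to have long, GC-poor 3′UTRs that may account for their level. Here the same genes appear on both sides, so their fixed baseline differences cancel. A selective rise can be read in the usual way, as lost repression.

I will keep the expressed genes and make sure the fold changes account for pairing by preparation. Then I will use a one-sided Wilcoxon rank sum test to ask whether miR-122 targets rose more than other expressed predicted targets. I will also plot the cumulative distributions and check unrelated seed families for specificity. If the increase is selective and consistent across preparations, I will report it as evidence that the inhibitor relieved miR-122 repression.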